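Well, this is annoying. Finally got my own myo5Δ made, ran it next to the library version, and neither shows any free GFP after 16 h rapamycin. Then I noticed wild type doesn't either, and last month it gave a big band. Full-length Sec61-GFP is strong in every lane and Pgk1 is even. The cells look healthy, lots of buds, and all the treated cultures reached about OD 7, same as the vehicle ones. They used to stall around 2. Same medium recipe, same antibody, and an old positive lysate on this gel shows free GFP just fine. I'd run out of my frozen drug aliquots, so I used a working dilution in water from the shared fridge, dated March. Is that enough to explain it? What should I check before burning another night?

Yes, dead rapamycin is enough to explain it. It is poorly soluble in water, degrades there and sticks to plastic. Your treated cultures reaching OD 7 like the vehicle shows that TORC1 wasn't effectively inhibited, while the old positive lysate clears the transfer and antibody. This run says nothing about either myo5Δ strain yet.

Before the next overnight, I'd do the following.

1. Make a fresh 1 mg/mL stock in DMSO or ethanol and freeze single-use aliquots at -20 °C. Add it straight to the culture while swirling, at your previous dose (200 ng/mL is usual).
2. Split log-phase wild type at OD 0.2 into vehicle and fresh drug, adding the fridge dilution as a third flask if you want proof. Read the OD over 4 to 6 hours. Active drug should clearly slow growth, with unbudded cells accumulating.
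3. For a faster answer, look for loss of Rps6 phosphorylation after 30 to 60 minutes, or vacuolar GFP in a GFP-Atg8 strain after about 2 hours. Sec61-GFP processing is too slow for a quick test.

If fresh drug slows growth, go ahead that evening with wild type and both mutants, plus atg1Δ or pep4Δ carrying the reporter if you have one. Start them all at the same OD as last month, because dense cultures respond less clearly. Check the OD in the morning before making lysates, expecting the stall near 2.

If fresh drug does nothing, recheck the dilution arithmetic, try another lot and restreak wild type from the freezer. Resistance is unlikely to have appeared in three strains at once. While waiting for drug, you can wash cells into SD-N for 16 to 24 hours to induce ER-phagy, though starvation and rapamycin results should be compared separately.

If you saved any lysates or pellets from this run, keep the vehicle samples as uninduced controls, and warn whoever else uses that fridge tube.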